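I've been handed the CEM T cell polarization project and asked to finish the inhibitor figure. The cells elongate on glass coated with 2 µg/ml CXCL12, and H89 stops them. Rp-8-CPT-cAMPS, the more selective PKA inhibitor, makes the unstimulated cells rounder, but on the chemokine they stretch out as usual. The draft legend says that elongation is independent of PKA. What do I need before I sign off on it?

That legend could dismiss a kinase that matters. The Rp compound competes with cAMP, so it may work at rest and be outcompeted during strong stimulation. Gi coupling doesn't rule that out, since CXCL12 quickly raises cAMP in CEM cells, at least partly through calcium.

Before blaming H89's other targets, I'll hold the antagonist constant and coat with three- to fourfold less chemokine, starting at 0.5 µg/ml. Vehicle-treated cells must still elongate, and each treatment needs its own unstimulated baseline. If inhibition appears, competition is only my inference, so I'll check it with a PKA biosensor.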